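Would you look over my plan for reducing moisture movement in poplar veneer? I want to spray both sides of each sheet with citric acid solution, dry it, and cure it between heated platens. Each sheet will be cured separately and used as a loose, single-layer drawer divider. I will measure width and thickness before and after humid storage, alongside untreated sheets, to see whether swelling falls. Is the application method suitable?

Your swelling readings will come from individual sheets taking up moisture, with no glue line involved. Coating both sides matters when poplar plies are hot-pressed together with citric acid alone. There, two equally treated faces delaminate severely, on the evidence of a brief observation, so only one face per joint is coated. Your dividers will never be bonded, and have no joint to open. Calculate swelling as the change in each dimension divided by its starting value, and compare it with the untreated sheets. Go ahead and spray both sides as planned.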